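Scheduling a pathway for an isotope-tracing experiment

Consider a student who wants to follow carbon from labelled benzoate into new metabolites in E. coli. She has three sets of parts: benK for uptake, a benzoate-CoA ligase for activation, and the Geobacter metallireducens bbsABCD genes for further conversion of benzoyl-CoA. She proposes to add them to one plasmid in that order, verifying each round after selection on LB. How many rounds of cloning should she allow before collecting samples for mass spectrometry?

She should plan one round containing all the parts. Stepwise construction assumes that every intermediate is at least as easy to obtain as the finished plasmid, and her second intermediate breaks that assumption. On rich medium with no benzoate added, E. coli accepts either benK or the ligase, but yields no correct clones of the two together. It does accept the pair accompanied by bbsABCD, with uptake and activation intact.

A probable explanation lies in the small cellular pool of CoA. Promoters often leak and yeast extract is chemically undefined, so trace benzoate could be trapped as benzoyl-CoA until a downstream enzyme releases the cofactor again.

The practical skill is to draw every intermediate before starting and mark any that joins transporter and activating enzyme without a consumer. Each marked plasmid is then replaced by one that includes the consuming genes. After assembly, the student should verify the sequence, measure thioester formation, and show that benzoate retards growth more than in transporter-free cells. Her timetable should run from that single complete assembly, through these checks, to labelling.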